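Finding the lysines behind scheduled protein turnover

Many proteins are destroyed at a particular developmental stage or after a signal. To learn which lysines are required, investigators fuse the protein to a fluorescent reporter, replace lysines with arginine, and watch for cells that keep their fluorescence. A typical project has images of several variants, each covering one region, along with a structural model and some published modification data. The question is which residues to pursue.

Substitutions do not always add up: a change that prevents degradation by itself can lose that effect when nearby lysines are also replaced. Persistence of a regional mutant is therefore useful evidence, whereas timely disappearance cannot eliminate the region. Subdividing only the persistent variants may bypass the correct domain. This behavior is sparsely documented, and large replacements are probably safer in disordered tails than in folds.

Begin by ordering the lysines according to observed ubiquitination in any tissue, falling back on conservation and surface exposure. Include those from regions that appeared negative. Mutate the leaders individually and in one small group, altering each folded domain as little as possible.

Establish how much of each variant is present, relative to wild type, before turnover starts. A poorly accumulating protein yields an especially weak negative result, and even normal accumulation leaves cancellation possible.

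Score retention in stage-matched cells across independent lines. A single mutant that persists when its parent block does not shows that the block was misleading. When no single persists, examine small combinations.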